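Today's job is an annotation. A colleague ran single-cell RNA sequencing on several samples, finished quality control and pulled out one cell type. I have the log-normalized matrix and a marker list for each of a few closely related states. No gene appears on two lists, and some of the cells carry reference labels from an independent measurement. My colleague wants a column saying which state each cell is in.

If the highest score is to decide the label, the scores need a common zero. SCANPY and Seurat do not ensure that. They subtract controls drawn from about 25 expression bins, and the top bin is so broad that its lower genes score too low and its highest genes too high. Markers often sit there. Each list therefore picks up its own offset, which can outweigh the difference between related states and send them all to one label. Having no shared genes does nothing to prevent this.

So I will start with Adjusted Neighborhood Scoring (ANS). First I pool the samples, because separate runs would choose different controls and magnify batch differences. I sort all genes by mean log-normalized expression over the pooled cells and set the control size to c = 100. Any marker among the top c/2, or 50, genes has to go, since it cannot be matched. If that leaves a list thin, I lengthen it or lower c.

Next comes the part that matters most. For each list, I take its genes out of the ranking and calculate a rolling average of gene means over c consecutive genes. Each marker gets the window whose average is nearest its own mean. In every cell, I subtract the mean expression of that window from the marker's expression, then average over the markers. The largest result gives the label.

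Each score should average about zero overall, and no list should win in every reference group. On the labeled cells, I will compare my balanced accuracy with that of ten-fold cross-validated logistic regression on the same scores. If regression does much better, the scales still differ. If both do badly, we need better lists.

My covering note must say that the scores depend on which cells were included and cannot prove a state exists. I will attach the continuous values for cells in transition.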